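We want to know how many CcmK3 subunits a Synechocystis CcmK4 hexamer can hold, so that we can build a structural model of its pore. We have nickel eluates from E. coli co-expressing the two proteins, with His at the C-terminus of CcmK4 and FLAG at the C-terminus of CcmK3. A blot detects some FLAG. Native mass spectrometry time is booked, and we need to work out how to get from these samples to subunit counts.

First remake the sample with His on the N-terminus of CcmK4, keeping FLAG on the C-terminus of CcmK3. The reason follows from how protein reaches the eluate.

CcmK3 is captured through tagged CcmK4, so approximately:

FLAG signal ∝ bait hexamers recovered × fraction that are mixed × CcmK3 copies per mixed hexamer × detectability of the tag.

You want the third factor, but you can measure it only if enough intact mixed hexamers survive. C-terminal tagging lowers the first factor when CcmK3 is present, and apparent proteolysis of CcmK4 would also complicate mass assignments. Same-end tagging weakens the signal too, although qualitative blots have not established how or by how much.

Check the new eluate for intact bait, and blot it beside a His-CcmK4 plus FLAG-tagged CcmK4 control, which represents efficient mixing. Then isolate each candidate hexamer in the spectrometer and dissociate it into monomers. Expect CcmK4 homo-hexamers, with mixed species mainly at one CcmK3 to five CcmK4 and sometimes two to four.

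Other pairs need all four tag-position combinations screened against such a control first.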